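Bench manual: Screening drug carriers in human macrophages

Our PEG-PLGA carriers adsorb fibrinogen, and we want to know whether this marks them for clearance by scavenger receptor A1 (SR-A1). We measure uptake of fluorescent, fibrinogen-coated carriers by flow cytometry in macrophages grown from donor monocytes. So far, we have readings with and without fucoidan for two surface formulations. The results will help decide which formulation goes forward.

Those readings need a protein-free comparison before they can guide the choice. High-dose fucoidan can increase uptake of bare polymersomes in serum-free mouse RAW 264.7 cells. Whether it does so with PLGA and human cells is uncertain, but if it does, a recognized carrier could appear unrecognized.

1. **Split each formulation into bare and coated portions.** Test both with and without fucoidan in every donor's cells. This matters most, because no borrowed correction can replace it.
2. **Use rinsed cells in serum-free medium.** This keeps the bare portion from acquiring serum proteins.
3. **Run a dose series on both portions.** Start with a 30-minute pretreatment, doses up to 2.5 mg/mL and two hours of uptake. Subsaturating doses can miss inhibition.
4. **Verify viability and surface SR-A1.** Damage or receptor loss could imitate competition.
5. **Form a ratio for each portion and donor.** Remove the corresponding cell-only background, then divide the fucoidan median by the vehicle median. A bare ratio reliably above one indicates enhancement.
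6. **Model log fluorescence with donor, coating, fucoidan and coating × fucoidan terms.** The interaction tests whether fibrinogen changes the response. Dividing the coated ratio by the bare ratio assumes equal enhancement and does not give a validated receptor fraction.
7. **Interpret the pair together.** A bare increase with a coated decrease supports recognition. A bare increase with no coated change suggests masking. Matching increases provide no support. If bare uptake is unaffected, read the coated comparison conventionally.
8. **Collect circular dichroism spectra and zeta potentials.** Both protein unfolding and charge shielding can alter uptake.
9. **Verify SR-A1 with a blocking antibody or knockdown.** Fucoidan also binds other targets.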